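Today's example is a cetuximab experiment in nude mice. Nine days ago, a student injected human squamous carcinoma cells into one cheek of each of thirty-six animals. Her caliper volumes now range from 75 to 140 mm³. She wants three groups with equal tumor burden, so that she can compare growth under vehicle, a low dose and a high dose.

Most people would rank those readings and deal the mice into groups, but that ranking may largely reflect normal cheek and measurement error. Early tumors sit inside muscle, and an animal reading 100 mm³ may have next to nothing. Averaging reduces scatter and blinding restrains expectation, but neither removes the muscle.

She should rank by imaging. Take a CT of each head, straighten it by its bony landmarks, and register it automatically to a mirrored copy. Subtracting the uninjected side leaves an estimate of the tumor, provided growth is one-sided. Scan tumor-free mice to learn the detection floor, and rescan repositioned mice to learn the error. These checks matter because the supporting evidence is slim and CT's absolute accuracy is unconfirmed.

Now sort the mice that clear the floor, take them three at a time, and randomize within each trio. She should reconsider her starting size, since 100 mm³ on CT may arrive considerably later.

If she has only calipers, she should randomize on a fixed day after injection and analyze later absolute volume, without size strata or fold-change.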